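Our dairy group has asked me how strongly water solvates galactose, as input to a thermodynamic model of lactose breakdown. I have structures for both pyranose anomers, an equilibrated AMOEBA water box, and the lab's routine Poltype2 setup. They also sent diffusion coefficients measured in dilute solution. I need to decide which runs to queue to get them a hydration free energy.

Our routine shrinks hydroxyl oxygen quadrupoles to 0.7, a correction borrowed from small alcohols. In glucose, that sacrifices roughly 1 kcal/mol of favorable hydration per hydroxyl, so full values are preferable in dilute water. Galactose also has five hydroxyls, but it is untested. I will therefore build sets at 0.7 and 1.0, verify each against the unscaled multipoles, and run both. Independent data, starting with their diffusion coefficients, will decide between them. I won't extend the choice to syrups, where full quadrupoles make glucose's already sluggish diffusion worse.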